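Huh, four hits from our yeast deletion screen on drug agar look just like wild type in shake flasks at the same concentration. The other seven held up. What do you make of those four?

My best bet is that the same nominal concentration is a different effective dose in liquid, and those four are your milder hits. Drug availability, cell density and exposure time all differ between the formats, and a small disadvantage that is obvious after three days of colony growth can be invisible in a flask. If you only compared final OD, the slower cultures may also have caught up. A drug can also wear off in liquid yet keep working on agar, perhaps because a few cells on a plate draw on a large reservoir. This can happen with the covalent kinase inhibitor CMK, though the evidence is mixed and it may not apply to your drug.

The next possibility is that they were false positives, and losing four of eleven from a primary screen is quite ordinary. Plate position, uneven pinning or poor growth even without drug can all produce a hit. The collection also contains wrong strains and suppressors, which matters especially if the flasks came from a different stock or a single colony. Less likely, but more interesting, is a phenotype specific to growth on a surface, where cells experience nutrient and oxygen gradients.

I'd go back to agar first, because that separates these fastest. Streak the four from the stock you screened and spot fivefold or tenfold dilutions of two or three colonies each, starting at an OD of about 0.5. Use fresh plates with no drug and with half, one and two times the screening dose, and put wild type and a confirmed hit on every plate. Photograph them daily for three days.

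Drop any that now match wild type, or whose difference is just as large without drug. For those that repeat, run a twofold dose series in liquid from an OD of about 0.02, matching the medium and pH, and compare lag and growth rate with each strain's untreated control. To check for fading, look for early slowing followed by recovery, and see whether redosing restores the defect, treating wild type identically. If they still look normal, competition against marked wild type over about 20 generations will reveal much smaller differences.

A reproducible phenotype on agar alone still counts as a hit. Before building on one, confirm the deletion by PCR and remake or complement it. Meanwhile, carry on with the seven.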